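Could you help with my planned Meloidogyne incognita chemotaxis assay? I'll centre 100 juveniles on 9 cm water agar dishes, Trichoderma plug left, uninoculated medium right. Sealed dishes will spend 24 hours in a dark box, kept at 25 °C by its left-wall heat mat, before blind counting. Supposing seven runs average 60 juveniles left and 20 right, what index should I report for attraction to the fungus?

You shouldn't report an index of attraction to the fungus from this setup. The counts give (60 − 20)/(60 + 20) = 0.5, but that only measures a preference for the left, which is both the fungal side and the heated side.

Would the temperature difference across one dish be enough to matter? A box heated from one wall can average 25 °C while holding a gradient of, very roughly, tenths of a degree or more across 9 cm. Meloidogyne incognita juveniles are exceptionally sensitive to temperature and follow gradients well below a tenth of a degree per centimetre. They also have ample time to travel a few centimetres in 24 hours. Their direction depends on their preferred temperature, which shifts with acclimation, so heat could have produced the whole bias or partly concealed a stronger attraction. Seven runs and blind counting won't separate these possibilities, because every run has the same alignment.

Move the dishes to an evenly heated incubator, or an insulated box in a 25 °C room. Put the fungus on the left in half the dishes and on the right in the rest, assigned at random, and include dishes with uninoculated plugs on both sides in every run. Then calculate (fungus side − control side)/(total on both sides), using runs as replicates. If the blank dishes score near zero and the juveniles follow the fungus in both orientations, you can report that index as attraction.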